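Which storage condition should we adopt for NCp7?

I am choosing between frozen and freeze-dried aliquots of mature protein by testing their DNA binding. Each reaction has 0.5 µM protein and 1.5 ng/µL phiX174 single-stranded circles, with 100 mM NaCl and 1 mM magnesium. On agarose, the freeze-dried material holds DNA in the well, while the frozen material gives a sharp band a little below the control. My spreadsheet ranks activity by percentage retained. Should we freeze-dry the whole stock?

Rescore that lower band as bound DNA before choosing. You have about 4.5 µM nucleotides, or nine per protein, where functional NCp7 shrinks dilute circles enough to speed them through agarose. Retention measures aggregation, which even a mutant unable to bind zinc can cause, so your ranking may be backwards.

Check both protein concentrations, match the final salt and magnesium, and titrate each preparation through saturation. Repeat any retained sample with DNA and protein diluted together. Choose the storage condition that preserves a discrete fast band near one protein per 8–10 nucleotides.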